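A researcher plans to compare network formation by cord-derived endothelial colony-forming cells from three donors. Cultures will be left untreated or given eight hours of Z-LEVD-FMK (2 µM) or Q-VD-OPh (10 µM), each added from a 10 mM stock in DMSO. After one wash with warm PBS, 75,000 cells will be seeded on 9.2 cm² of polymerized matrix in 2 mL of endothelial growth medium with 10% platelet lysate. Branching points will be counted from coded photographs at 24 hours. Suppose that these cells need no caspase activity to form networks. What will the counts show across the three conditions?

If network formation needs no caspase activity, all three conditions should give similar counts. The untreated cells receive no DMSO, however, so solvent damage could in principle masquerade as an inhibitor effect. The dilutions are 1:5,000 for Z-LEVD-FMK and 1:1,000 for Q-VD-OPh, giving 0.02% and 0.1% DMSO. Endothelial cells generally tolerate these levels well, with impairment usually requiring something nearer 1%. Exposure also lasts only eight hours, and washing and reseeding leave a negligible amount during the 24-hour assay. The original expectation therefore holds. Donors may differ in their baseline, but within each donor, branching points will be about the same in untreated and both inhibitor-treated cultures.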